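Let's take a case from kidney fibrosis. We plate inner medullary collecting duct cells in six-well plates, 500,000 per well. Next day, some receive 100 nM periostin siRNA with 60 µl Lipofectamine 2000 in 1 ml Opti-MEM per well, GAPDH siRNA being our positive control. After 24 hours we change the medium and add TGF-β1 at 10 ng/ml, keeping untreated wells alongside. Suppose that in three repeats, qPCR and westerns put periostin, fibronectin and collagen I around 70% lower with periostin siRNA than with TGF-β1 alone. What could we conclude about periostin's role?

We could not yet conclude that periostin drives the matrix response. The transfected cells express less of all three markers, but the transfection itself could have caused that.

We are comparing cells given lipid, siRNA and TGF-β1 with cells given only TGF-β1. After a gentle transfection, we would hardly expect delivery alone to explain a 70% fall. Here, however, we have used 60 µl of Lipofectamine 2000 in a well that normally takes roughly 5–10 µl, in about half the usual volume, and left it for 24 hours. That much cationic lipid is likely to kill many cells and leave the survivors stressed and less responsive to TGF-β1. The siRNA, at 100 nM, is also concentrated enough to encourage off-target effects.

Because TGF-β1 induces periostin, fibronectin and collagen I, a weakened response would lower all three together. Even the fall in periostin therefore does not prove specific knockdown. Normalising to a housekeeping gene corrects for having fewer cells, but not for their altered behaviour, and three repeats would simply reproduce the same injury.

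Our GAPDH control, used in the usual way, tells us only that siRNA gets in and works. If those wells also received TGF-β1, though, we should measure the matrix markers in them. A similar fall would point to the procedure, while an intact response would favour a real role for periostin.

To settle it, we should repeat the experiment with about 5 µl of lipid and 10–25 nM siRNA, check viability, and compare two independent periostin siRNAs with a non-targeting siRNA and lipid alone, each with and without TGF-β1. If only the periostin siRNAs reduce fibronectin and collagen I in healthy cultures, we can conclude that periostin contributes to their induction.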